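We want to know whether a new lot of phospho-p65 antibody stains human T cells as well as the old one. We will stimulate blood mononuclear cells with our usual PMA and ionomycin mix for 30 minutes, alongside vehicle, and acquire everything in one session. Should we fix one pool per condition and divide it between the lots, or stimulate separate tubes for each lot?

Day-to-day cytometer drift won't trouble you, since there is only one session. I did notice that you are applying a two-drug cytokine recipe to an early signal, and early signals can need fewer inputs than the outputs they lead to. Indeed, 50 nM PMA alone activates NF-κB in essentially all T and B cells at 30 minutes, probably via protein kinase C, while monocytes show no robust shift. Your T cells might well respond without the ionomycin.

That would mislead you only if you credited the response to a particular drug, or counted on PMA alone being weak. You are asking whether two antibodies report the same cells equally, and the answer holds whichever drug activated them. Keep your usual mix and divide the fixed pools, which removes stimulation differences from the comparison. Stain at matched concentrations and compare each lot's separation from vehicle.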